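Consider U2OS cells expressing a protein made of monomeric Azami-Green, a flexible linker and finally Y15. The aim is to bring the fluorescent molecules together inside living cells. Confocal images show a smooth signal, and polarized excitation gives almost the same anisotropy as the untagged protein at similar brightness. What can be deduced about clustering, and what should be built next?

Nothing follows Y15, and that position can weaken assembly. Isolated fluorescent proteins rotate slowly, preserving polarization. Packed ones transfer energy to differently oriented neighbors, lowering anisotropy. Unchanged anisotropy therefore suggests little clustering. Smooth images cannot decide this, because visible puncta apparently also require oligomeric cargo to cross-link fibrils.

Accordingly, put Y15 at the N-terminus or append HA after it, and judge success by falling anisotropy even if cells stay diffuse. The position effect is empirical and thinly supported, so test both designs against the original at equal expression.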